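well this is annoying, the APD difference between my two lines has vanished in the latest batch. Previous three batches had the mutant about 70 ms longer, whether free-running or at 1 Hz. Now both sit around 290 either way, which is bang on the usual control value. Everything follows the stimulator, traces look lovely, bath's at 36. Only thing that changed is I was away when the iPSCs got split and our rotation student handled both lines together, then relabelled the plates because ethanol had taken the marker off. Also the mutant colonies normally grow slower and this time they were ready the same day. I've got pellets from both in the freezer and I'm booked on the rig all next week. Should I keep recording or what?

Pause the comparison and genotype the pellets, because both plates are probably your control line. The control-like APD, the lost growth lag and the relabelling all point that way.

PCR across the variant and Sanger sequence both pellets, alongside known mutant and control DNA. This usually takes two or three days. If the pellets predate the split, use cells from the recorded batch instead.

1. If both are wild type, the control was duplicated. Exclude the batch from the comparison and restart from vials frozen before you left.
2. If the mutant allele is unusually faint, the lines were probably mixed and the faster control took over. Restart from those same stocks. Droplet digital PCR or amplicon sequencing will settle an ambiguous trace.
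3. If both genotypes are correct, repeat the differentiation from an earlier passage and check the mutant's karyotype, since faster growth can reflect culture adaptation. A simple swap wouldn't explain this, as one line would still be long.

Thaw the earlier stocks now, and quarantine anything descended from that split. Keep a day or two of rig time until the sequencing is back, and give up the rest unless you have older, verified cardiomyocytes to record.

In future, have one line in the hood at a time, with ethanol-resistant labels on both base and lid.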